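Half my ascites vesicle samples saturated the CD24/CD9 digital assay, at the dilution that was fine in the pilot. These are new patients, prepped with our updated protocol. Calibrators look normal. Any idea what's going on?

My best bet is that the updated protocol gives more concentrated preps. Rerun a few at further 10-fold and 100-fold dilutions beside a pilot sample, with disruption and isotype controls. For disruption, try 20 minutes of cooled sonication or 1% Triton, checking that it clears the pilot signal.

- Higher yield should dilute proportionally and disappear with thorough disruption. Compare starting and final prep volumes, then adjust your dilution.
- The new patients may simply have more CD24, which varies widely in ascites. Processing one ascites sample by both protocols separates this from yield.
- If the update added concentrated Tween-20 or brief sonication, signal may rise, probably because fragments carrying both markers count separately. Test with and without that step, and treat vesicle calibrators and samples identically.
- Carryover or aggregates are likelier if dilution is nonlinear, isotype signal is high or signal survives thorough disruption. Add a 10,000 g spin and heterophilic blocker, then size exclusion if needed.

Run the remaining cohort at two dilutions tenfold apart, and don't extrapolate from saturated wells.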